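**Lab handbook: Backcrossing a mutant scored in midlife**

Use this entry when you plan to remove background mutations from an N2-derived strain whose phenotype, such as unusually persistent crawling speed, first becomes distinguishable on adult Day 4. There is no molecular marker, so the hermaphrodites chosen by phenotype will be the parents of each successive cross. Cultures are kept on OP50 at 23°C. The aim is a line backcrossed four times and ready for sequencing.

Each cycle depends on getting offspring from animals that have nearly used up their sperm. Adding males is the standard remedy, but Day 4 mating produces more progeny when it follows a transient FUdR pulse, despite the drug's usual job of blocking hatching.

1. **Test your strain first.** The gain holds in N2 under these conditions, but your mutant may respond differently. Take one group through steps 3 and 4, and give an untreated group the same transfers and ample food. Mate individuals with Day 1 males on Day 4 and count viable offspring.
2. **Prepare eggs from the F1 of your cross.** This synchronizes the F2 and sets time zero.
3. **At 48 hours, move the F2 onto 25 µM FUdR.** Treat the whole population, since you cannot yet recognize the mutants.
4. **At 72 hours, wash them onto seeded, drug-free plates.** The exposure must be temporary. Keep to this dose and window, as others cannot be assumed to work.
5. **Score six days after egg preparation.** This is adult Day 4. Use an assay that leaves the animals unharmed.
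6. **Add Day 1 wild-type males that same day.** They supply sperm and perform the next backcross. A benefit at later ages has not been shown.
7. **Inspect the offspring.** It is unsettled whether the pulse affects their health. Plentiful males indicate successful mating, so pick several L4 hermaphrodites from those plates as the next F1.
8. **Repeat through the fourth cross.** Then found lines from single animals and retest them, so that you sequence a line that still has the phenotype.

Let step 1 decide the routine. Leave the drug out if mating alone matches the pulse or provides the few F1 you need. If crosses would otherwise yield too few and the pulse clearly helps, use it in every cycle.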